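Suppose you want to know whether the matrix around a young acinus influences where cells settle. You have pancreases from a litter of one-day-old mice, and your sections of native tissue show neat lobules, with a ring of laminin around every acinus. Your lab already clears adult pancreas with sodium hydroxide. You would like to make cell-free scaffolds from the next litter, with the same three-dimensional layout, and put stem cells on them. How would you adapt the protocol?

Most of you will say to use weaker alkali for less time. Yet even twenty minutes in 10 mM NaOH leaves newborn pancreas dense and collapsed, with broken basement membranes. The collagen and laminin are still there, but matrix this young is probably too weak to stand without its cells.

So stabilize it while the cells still hold it up. Aldehydes would fix the cell contents too. We use EDC, a water-soluble carbodiimide that joins carboxyl groups to amines and is thought to stay outside intact cells. That is why it must come before any solvent, detergent or hypotonic lysis.

Put the freshly dissected pancreas in 5 mM EDC hydrochloride, which is 0.96 mg/mL, in 0.1 M MES at pH 4.7, for five minutes at room temperature. Make it fresh, and keep out Tris and EDTA, which compete in the reaction.

Next comes acetone for two hours, changed halfway. Then use 10 mM NaOH just until the tissue is completely transparent, roughly twenty minutes, followed by about 500 U of DNase I for two hours at 37°C. Agitate throughout, and rinse thoroughly in ultrapure water after each of those four treatments. Finally, wash for three days in PBS with penicillin and streptomycin, and equilibrate in medium for four hours.

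The support for this is qualitative imaging, so look for yourselves. Compare native tissue with scaffolds made with and without EDC, in sections and whole mounts. You want open acini and ducts, outlined by continuous laminin and collagen IV. Nuclei, cytoplasm and E-cadherin should be gone, and that last one matters because excess crosslinking could tether cell-surface proteins.

Expect to lose most sulfated glycosaminoglycans anyway. Embryonic stem cells can survive six days on these scaffolds, but when seeded on top they enter only the large spaces between lobules. Effects on stiffness and progenitor differentiation remain untested.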